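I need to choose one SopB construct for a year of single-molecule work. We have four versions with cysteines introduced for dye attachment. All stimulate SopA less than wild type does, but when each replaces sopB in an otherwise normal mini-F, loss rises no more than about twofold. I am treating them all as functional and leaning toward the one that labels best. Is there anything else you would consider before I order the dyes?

I would base the choice on a more sensitive test of function, or you could spend the year watching an impaired protein. With sopAB adjacent to sopC, a twofold effect can conceal a defect that raises loss hundreds-fold once genes and centromere are separated. Switching to constitutive expression will not reliably expose it.

Clone each full operon under a lac promoter on a pSC101 vector. Use a host without Lac repressor, grown in minimal glycerol medium, and introduce a sopC mini-F lacking partition and killing genes. Check that wild type stabilizes it completely and that empty vector gives rapid loss.

Maintain selection for pSC101 alone. From the starting and final carrier fractions over n generations, obtain L = 1 − (Fₙ/F₀)^(1/n). After confirming comparable protein levels and copy numbers, favor the construct with the lowest L relative to wild type, and let labelling efficiency break ties.

Keep your original measurements as the record of natural stability. This amplification rests on only a few alleles, and comparing your two datasets will show whether it applies here.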